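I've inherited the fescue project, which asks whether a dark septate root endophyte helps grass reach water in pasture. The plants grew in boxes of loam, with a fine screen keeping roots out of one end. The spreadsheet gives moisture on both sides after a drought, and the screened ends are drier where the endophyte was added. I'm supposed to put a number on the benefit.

Pasture has no screen, though. If drying loam loses contact with mine, controls retain water artificially, and hyphae could look useful just by reconnecting it. That's untested for this endophyte, so I need baselines before subtracting anything.

I'll dry fungus-free cores from above, screened and unscreened, with tensiometers straddling the middle. My retention curve lets me match each box's rooted side to an upper reading and turn the lower readings into expected moisture. Controls should fit the screened expectation. I'll claim extra depletion only where inoculated ends are drier than the unscreened one.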